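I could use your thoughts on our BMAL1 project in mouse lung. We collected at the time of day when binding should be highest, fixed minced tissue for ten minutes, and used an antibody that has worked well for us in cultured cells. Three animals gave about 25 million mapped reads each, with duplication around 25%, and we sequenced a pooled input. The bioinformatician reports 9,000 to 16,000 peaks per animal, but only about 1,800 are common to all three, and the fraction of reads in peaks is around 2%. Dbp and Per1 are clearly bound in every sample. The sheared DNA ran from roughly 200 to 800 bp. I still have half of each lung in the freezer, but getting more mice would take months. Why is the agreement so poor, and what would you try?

Your likeliest problem is weak enrichment. With 2% of reads in peaks, strong sites like Dbp and Per1 pass every time, while weak sites and noise cross the threshold inconsistently. The 1,800 shared peaks may already be a useful result.

1. Reanalyze first. Remove blacklisted regions, call peaks at a relaxed p value of 0.01 and run pairwise IDR at 0.05. If peaks unique to one mouse have central E-boxes and some signal in the others, thresholding is the issue. Otherwise, they're probably noise. In MACS2, a sparse or uneven input may add such peaks by underestimating background, so call with and without it, fixing the fragment length to your measured insert size. If it mainly adds flat peaks lacking E-boxes, use the no-control calls for all three mice, dropping sites with obvious input pileups.

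2. Improve capture, since formaldehyde penetrates minced tissue unevenly. Pulverize the lung frozen and compare 1% formaldehyde for ten minutes with and without a preceding 30 to 45 minutes in 2 mM DSG.

3. Reduce background by isolating nuclei, shearing to about 200 to 500 bp and titrating the antibody. Keep an input for each animal.

Pilot on a small piece, cut on dry ice, using qPCR at Dbp, Per1, two weaker sites and a negative region. Commit the remaining tissue only when enrichment clearly beats the original preparation. If it doesn't, try a second antibody or CUT&RUN on nuclei, and fall back on the IDR set. I wouldn't pay for deeper sequencing yet, as it would mostly buy background.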